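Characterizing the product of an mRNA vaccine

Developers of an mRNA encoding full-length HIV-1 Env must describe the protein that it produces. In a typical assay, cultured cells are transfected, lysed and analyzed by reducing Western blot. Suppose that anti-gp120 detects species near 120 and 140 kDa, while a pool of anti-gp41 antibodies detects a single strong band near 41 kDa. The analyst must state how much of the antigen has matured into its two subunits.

Treat the larger species as probable uncleaved gp160, and test it with an antibody to the membrane-proximal external region. Use 2F5 at 2 µg/ml if the antigen retains its epitope, with mock lysate and a comparable quantity of gp160 as controls. Specific staining of the upper band alone, even if weak, supports precursor, and PNGase F and lectin blots can corroborate it. The pool's silence does not demonstrate complete maturation, because antibodies that bind free gp41 well may miss gp160. How often this happens is unknown, so verify each antigen.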